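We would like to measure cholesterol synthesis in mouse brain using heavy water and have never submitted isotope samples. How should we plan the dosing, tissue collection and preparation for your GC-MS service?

For adult mice, give an intraperitoneal bolus of 99% D2O in saline at about 30 microlitres per gram, then 8% D2O drinking water, aiming for roughly 5% body water enrichment. Brain cholesterol turns over slowly, so label for two to four weeks, although days suffice in pups. Start with five or six mice per group, plus three unlabelled controls.

At collection, save plasma in tightly sealed tubes, because calculating synthesis requires body water enrichment. Perfuse with saline, dissect consistent regions, weigh, snap freeze and store at minus 80.

Preparation usually involves saponifying 10 to 20 mg with an internal standard, extracting into hexane and silylating. Before dosing, confirm with us whether to send tissue or extracts and how plasma enrichment will be measured, then submit a small pilot on dry ice.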